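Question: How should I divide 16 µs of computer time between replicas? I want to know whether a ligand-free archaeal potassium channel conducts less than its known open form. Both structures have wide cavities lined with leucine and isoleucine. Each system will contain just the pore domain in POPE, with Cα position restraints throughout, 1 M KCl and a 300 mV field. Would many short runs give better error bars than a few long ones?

Best answer: Before dividing the time, notice that every replica will be pinned to its starting shape. Replication reduces random error, but if all the runs exclude a movement that controls the outcome, they simply agree on the same biased value.

Here the excluded movement is the inner helices closing in enough to drive water from the cavity. Calcium-free BK needs that shift to stop conducting, and your channel may too. You could spend the whole allocation establishing, very precisely, a similarity that the restraints created.

Production restraints can make a closed pore appear open, so budget for relaxation first. Give each structure about 50 ns restrained, then at least 200 ns with no protein restraints and no field. Next run six unrestrained 1 µs replicas per structure at 300 mV. That totals 12.5 µs. Reserve the remaining 3.5 µs for repeating the relaxations and extending them until water counts and helix separations plateau. If your channel behaves like BK, both hydration and current should drop well below the open form's. Calculate your error bars from the unrestrained replicas alone.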